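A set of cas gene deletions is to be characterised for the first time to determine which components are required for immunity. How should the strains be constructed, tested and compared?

Make unmarked, in-frame deletions in one parent with a proven targeting spacer, then test each by plasmid transformation, phage challenge and complementation. Plaques alone can miss residual interference in E. coli type I-E. Elsewhere, check assay sensitivity with a known weakened control.

1. Use recombineering or allelic exchange, preserving overlapping ends and ribosome binding sites to avoid polarity. Sequence the locus and array, and keep two independent isolates.
2. Confirm that the parent is protected. In E. coli K-12, this requires relieving H-NS repression or using inducible promoters.
3. Transform each mutant, the parent and a non-targeting control with target, escape-mutant and empty plasmids, using three independent, pre-induced cultures. Spot tenfold dilutions of virulent phage to measure phage protection.
4. Compare log target-to-empty transformation ratios and efficiencies of plating relative to the non-targeting control, reporting detection limits. Any reproducible, target-specific reduction counts as activity.
5. Restore each gene on a low-copy plasmid alongside an empty vector. Failed rescue suggests polarity or incorrect expression.

Expect cas1 and cas2 to be dispensable here, as their role needs a spacer acquisition assay.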